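At a reassigned stop codon, engineered bacteria are meant to insert phosphoserine. If they lack the termination factor RF1, a failed insertion does not end the protein, because an ordinary amino acid slips in. Dense, cool cultures can thus produce abundant protein with little phosphate. The general point is that finished product cannot vouch for the process behind it when a replacement process exists.

Try applying this to the following problem.

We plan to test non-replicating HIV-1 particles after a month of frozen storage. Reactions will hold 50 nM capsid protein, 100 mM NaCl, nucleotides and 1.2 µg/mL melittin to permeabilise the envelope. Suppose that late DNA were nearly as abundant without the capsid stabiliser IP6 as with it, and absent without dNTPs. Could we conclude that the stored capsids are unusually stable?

This design also infers a cause from an endpoint, which will look healthy if anything compensates for the missing ingredient. The parts match in logic, though not in mechanism.

| Role | Bacteria | Particles |
|---|---|---|
| Readout | Full-length protein | Late DNA |
| Missing contribution | Phosphoserine insertion | Stabilisation by IP6 |
| Replacement | Ordinary amino acids | Possibly residual membrane |

The conclusion would be premature, since the capsids could be getting credit for protection supplied by their envelopes.

Remember that melittin can support reverse transcription without making it IP6-dependent. At this input, that can happen below about 2.5 µg/mL, though the evidence is slight and the boundary may vary between preparations. Repeat at 10 µg/mL within a series from 1 to 20, pairing reactions with and without 40 µM IP6. A selective loss of unsupplemented DNA would implicate inadequate membrane disruption. Judge stability at a dose where the paired ratio has plateaued high and supplemented yield is still strong.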